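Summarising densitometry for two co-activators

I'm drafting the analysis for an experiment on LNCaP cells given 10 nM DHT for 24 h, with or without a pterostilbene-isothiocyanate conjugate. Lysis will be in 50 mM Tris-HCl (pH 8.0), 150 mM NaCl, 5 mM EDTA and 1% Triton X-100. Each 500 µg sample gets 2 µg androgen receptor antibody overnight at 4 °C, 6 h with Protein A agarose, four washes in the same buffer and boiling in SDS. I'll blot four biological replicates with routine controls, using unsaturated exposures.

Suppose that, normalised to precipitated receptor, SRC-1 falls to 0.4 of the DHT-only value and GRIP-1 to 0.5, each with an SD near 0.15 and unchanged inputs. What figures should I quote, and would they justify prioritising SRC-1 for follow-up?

Normalising to precipitated receptor accounts for differences in receptor recovery, and unchanged inputs argue against loss of the co-activators themselves. The ratios therefore describe how much co-activator is recovered per unit of receptor.

Nonspecific sticking during the long incubations would matter if it supplied much of each band. Four washes in 1% Triton and 150 mM salt limit it, and the routine IgG control would reveal it. Both conditions also share the same antibody, beads and protein load, so a common background would tend to pull the ratios towards 1. It is not a plausible source of these decreases.

With four replicates and an SD of 0.15, each standard error is about 0.075. Multiplying by the t value of 3.18 for three degrees of freedom gives a 95% interval of roughly ±0.24, so both means are clearly below 1.

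The gap between the co-activators is only 0.1. Treating them as independent, its standard error is about 0.11 and its 95% interval runs from roughly −0.16 to 0.36. If both are measured from the same precipitates, use the paired differences within replicates, which could narrow that interval. Even a consistent gap of this size would say little about biological importance, particularly when measured with two different antibodies.

Quote SRC-1 as 0.40 ± 0.15 and GRIP-1 as 0.50 ± 0.15 of the DHT-only value (mean ± SD, n = 4), with approximate 95% confidence intervals of 0.16 to 0.64 and 0.26 to 0.74, and plot the individual replicates. The conjugate reduces their association with the receptor by about 60% and 50%, respectively. These figures do not justify prioritising SRC-1, so follow up both.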